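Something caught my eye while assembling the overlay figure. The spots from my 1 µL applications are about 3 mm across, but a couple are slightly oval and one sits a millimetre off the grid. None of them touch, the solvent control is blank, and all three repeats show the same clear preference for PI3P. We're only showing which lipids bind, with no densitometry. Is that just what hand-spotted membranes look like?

Yes, that's just what hand-spotted membranes look like. A 1 µL drop commonly spreads to about 3 mm, and a slight tilt of the tip or uneven wicking makes it oval. Being a millimetre off the grid doesn't matter when the spots are separate and you can tell which is which. With a blank solvent control and the same PI3P preference in all three repeats, there's no reason to redo anything.

For the figure:

- Choose a representative membrane and leave the spots where they are, lining the labels up with them. Rotating or cropping the whole image is fine.
- Apply any brightness or contrast adjustment to the entire membrane, and keep the solvent control in view.
- State in the legend that the lipids were spotted by hand, giving the amount per spot and the protein concentration, and that the image represents three experiments.

Next time, a few light pencil marks beside the spotting positions will help keep the rows straight, but this set is ready to use.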